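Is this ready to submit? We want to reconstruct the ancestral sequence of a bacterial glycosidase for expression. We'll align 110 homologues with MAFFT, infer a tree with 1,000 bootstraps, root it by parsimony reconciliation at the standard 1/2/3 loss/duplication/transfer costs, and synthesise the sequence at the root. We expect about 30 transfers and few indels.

Everything downstream hangs on one position, selected by a score that can absorb conflict through many lateral moves. Such latitude probably makes wrong positions competitive, although the reason hasn't been tested.

You expect about 0.27 transfers per leaf, enough to make reconciliation unreliable and risk a root displaced toward the tips. You could end up synthesising a fairly recent protein and describing it as the family's ancestor.

Change the rooting step before submitting. Reconciliation roots are better at 1/2/5, however counterintuitive that seems for a mobile gene, but even then are preferred only up to about 0.05 transfers per leaf with ordinary tree error. Use minimal ancestor deviation, provided your lineages aren't far from clocklike. Reconcile afterwards to confirm the high transfer count, and reconstruct the sequence at that branch-length root.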